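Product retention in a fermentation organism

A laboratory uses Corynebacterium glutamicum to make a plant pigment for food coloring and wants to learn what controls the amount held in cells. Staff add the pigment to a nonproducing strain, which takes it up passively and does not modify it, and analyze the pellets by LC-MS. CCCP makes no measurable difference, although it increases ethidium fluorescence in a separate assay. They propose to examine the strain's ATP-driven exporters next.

A protonophore can increase ethidium accumulation while leaving another substrate of proton-driven export apparently untouched. Substrates may differ in their sensitivity to the gradient, and dense suspensions or long incubations may weaken CCCP. The evidence is confined to one mycobacterial drug and transporter, so the frequency is unknown. Match the assay conditions, but keep proton-driven candidates even if the null persists, and test them as follows.

1. Choose transporters across families, ideally from a transposon screen at a partly inhibitory concentration. If the pigment inhibits growth, confirm that knockdown sensitizes cells.

2. Induce CRISPR interference for 18–24 hours. Include a non-targeting guide and same-family transporters that were not hits.

3. Fix half of each culture for one hour in paraformaldehyde, using 4% for LC-MS or 2% for ethidium. This stops transport but preserves gross envelope defects.

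4. Verify that CCCP raises ethidium only in live cells and that a known wall defect raises it in both halves.

5. Start with 20 µM pigment for four hours, followed by two cold washes. Normalize signals to an internal standard and calculate A = pellet signal / (initial medium signal × optical density).

6. Calculate R = A(depleted) / A(undepleted) separately for live and fixed cells, because fixation moves the baseline. This is the central comparison. Across biological replicates, R above one only in live cells suggests efflux. Elevation in both suggests a permeability defect, possibly with efflux as well.

7. Check permeability with calcein AM, which should be unaffected by loss of a selective pump. Dyes cannot replace measuring the pigment.

8. Restore a guide-resistant gene with any operon partner, alongside a similarly expressed transport-inactive mutant. Only active protein should lower accumulation. Growth is an inadequate readout because inactive protein can partly restore it.

Agreement supports efflux without proving direct transport. Redundant pumps can mask single knockdowns, and failed controls or metabolism-dependent uptake or breakdown make the fixed comparison unreliable.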